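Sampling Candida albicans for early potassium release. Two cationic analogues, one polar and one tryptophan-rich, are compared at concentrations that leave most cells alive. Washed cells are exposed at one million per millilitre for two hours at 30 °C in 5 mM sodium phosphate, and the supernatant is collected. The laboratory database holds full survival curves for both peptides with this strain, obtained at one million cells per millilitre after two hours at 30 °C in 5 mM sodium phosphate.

Use the stored curves directly. Buffer values become unreliable when peptides move into growth medium, where analogues can differ greatly in salt tolerance and the inoculum, duration and endpoint also change. This procedure keeps the buffer, cell density and exposure used for the curves, so no conversion or pilot in medium is needed.

1. Choose a common survival level, such as 80%, and read the corresponding concentration from each curve. This lets you compare the peptides at similar levels of injury.
2. Prepare the suspension as specified and check its count, because the amount of peptide available per cell affects killing.
3. Add each peptide at the selected concentration without a multiplier. Raising it to allow for salt would simply kill more cells.
4. Include untreated cells to measure background release, and peptide-only blanks to detect potassium in the stocks.
5. At two hours, plate an aliquot and collect the supernatant from the remainder. Colony counts confirm that the potassium readings came from suspensions with the intended survival.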